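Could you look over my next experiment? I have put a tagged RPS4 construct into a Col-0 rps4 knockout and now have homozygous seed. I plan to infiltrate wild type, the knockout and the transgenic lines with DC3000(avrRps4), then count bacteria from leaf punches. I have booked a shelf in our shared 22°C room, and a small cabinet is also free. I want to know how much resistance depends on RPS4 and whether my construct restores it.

The gap between Col-0 and rps4 counts can depend on as little as 2°C. At 22°C, the knockout may resist as well as wild type, in part because SNC1, a resistance gene specific to this accession, compensates. At 24°C, it can be fully susceptible while wild type holds. On your booked shelf, a dead construct could look like a perfect rescue.

1. Set the cabinet to 24°C for both growth and infection, and verify it with a probe at leaf height. Watch for hot spots, since even Col-0 loses resistance around 28°C.

2. Before spending transgenic seed, run Col-0 and the knockout at both 22°C and 24°C. The window comes from one laboratory and others report mixed results, so you need to see it repeat in your hands.

3. Match everything else, using 70% humidity, eight hours of light at 90–140 µmol photons/m²/s and four-week-old plants. If the shared room cannot match, use the cabinet for successive runs.

4. Give every genotype both avrRps4 and empty-vector bacteria, in separate plants, at 5×10⁴ CFU/mL. Take punches on days 0, 2 and 4.

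5. Score protection as the empty-vector mean minus the avrRps4 mean, using log10 counts. Subtract the knockout's score from Col-0's to get RPS4's nonredundant contribution. Subtract it from each transgenic line's score to get the amount restored.

6. Judge the controls first. A knockout protected as strongly as Col-0 calls for a slightly warmer run before you accept redundancy. An unprotected Col-0 points to heat or a technical failure. A line that suppresses empty-vector bacteria has heightened basal defense, which should not be counted as rescue.

7. If you also want to explain resistance in the cooler room, add an SNC1 knockout and its double mutant with rps4 at both settings. RPS4B can be tested likewise.

Give the accession and measured temperature in each figure legend.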